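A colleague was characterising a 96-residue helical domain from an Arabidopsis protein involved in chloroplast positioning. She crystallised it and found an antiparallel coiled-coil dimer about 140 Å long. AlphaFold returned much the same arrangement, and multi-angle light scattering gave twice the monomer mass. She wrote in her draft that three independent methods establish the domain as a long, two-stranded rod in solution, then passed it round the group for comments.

Counting agreeing methods is customary, but none of these three measures shape in solution. Alternative helix packings have similar energies, so crystallisation and prediction can favour the same wrong one. Light scattering would give an identical mass if each chain doubled back and the two hairpins formed a four-helix bundle.

Before keeping that sentence, she should collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data on the wild-type domain, at a concentration where the dimer dominates. Two numbers matter most. Length is the maximum dimension of the distance distribution, P(r). Thickness is the cross-sectional radius, Rc, obtained from intensity I and scattering vector q by fitting ln[qI(q)] = constant − q²Rc²/2 over the linear region with qRc below about 1.3.

Her rod predicts roughly 140 Å and an Rc of 8–9 Å. Paired hairpins predict nearer 70 Å and 10–14 Å. These radius ranges are empirical, so she should also fit complete models of both to the entire curve.

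For now, the draft can say that the prediction resembles the crystal dimer and that the solution architecture is untested.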